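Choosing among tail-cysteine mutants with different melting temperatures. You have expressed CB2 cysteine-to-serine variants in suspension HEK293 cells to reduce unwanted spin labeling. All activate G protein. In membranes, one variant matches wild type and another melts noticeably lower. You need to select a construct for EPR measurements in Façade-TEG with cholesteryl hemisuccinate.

Purifying only the membrane winner is customary, but it can discard the better construct. Palmitate loss may show its cost only in detergent, where a membrane-destabilized variant may behave almost normally. Purify every variant and wild type into your final buffer with matched ligand. Heat near 40–42 °C and rank by background-subtracted activity relative to time zero. Locate palmitate directly by tandem mass spectrometry of unreduced, unalkylated digests, searching for 238.23 Da added to cysteine, and preserve that residue. Evidence for reversal is limited, so replicate your comparison.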